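If you measured leaf cells for a living, you'd assume that thousands of automatic outlines must beat a hundred hand tracings. But the software can make cells seem rounder than they are, probably by missing or splitting the large, wavy ones. An unusually wavy mutant then looks ordinary, however many cells you add. Numbers can't rescue a collection method that prefers one kind of specimen.

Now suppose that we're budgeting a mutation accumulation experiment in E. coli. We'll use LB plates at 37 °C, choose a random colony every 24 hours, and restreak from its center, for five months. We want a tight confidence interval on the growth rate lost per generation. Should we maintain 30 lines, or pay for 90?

Before calculating, look at what all those replicates share: each is sampled from the same region. Replication averages away accidents, but a common preference survives averaging.

Our toothpick corresponds to the software, and the cells at the rim to the wavy cells it overlooks. The hungry center probably favors cells that endure over cells that divide quickly. Leaves couldn't tell you the direction, but in this system center picking exaggerates the loss of growth. Ninety lines would give you a narrower interval around an inflated answer. And you can retrace a photograph, whereas you can't repick five months of ancestors.

So where you touch the colony is a selection in its own right, with the center giving slower, more stress-tolerant lines than the edge. Budget first for lifting each chosen colony whole, vortexing it in a milliliter of sterile phosphate-buffered saline until the clumps are gone, and streaking from that. Periodically count its viable cells, N, since log₂N gives your generations per transfer. Tripling the lines narrows your interval by about 40 percent, so take ninety if you can resuspend ninety colonies daily. Otherwise, resuspend thirty.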